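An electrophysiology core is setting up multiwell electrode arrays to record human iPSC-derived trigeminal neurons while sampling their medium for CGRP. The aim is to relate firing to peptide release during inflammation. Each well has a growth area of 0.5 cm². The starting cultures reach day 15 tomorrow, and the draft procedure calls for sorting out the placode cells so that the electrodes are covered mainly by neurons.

**1. What most needs changing in the draft?**

The sort should be dropped. It would discard the flat cells around the placodes, which appear to sustain the CGRP-producing fate through an unidentified signal. Placodes separated from them mature mostly into non-peptidergic neurons, so the arrays could record spikes while the medium holds hardly any CGRP. Antimitotics carry a similar risk and should not be added untested. Passaging is still necessary, since undisturbed cultures overgrow.

**2. How should the arrays be seeded?**

First, coat the wells with Matrigel. Second, detach the whole culture with Accutase, watching the digestion under a microscope, and gently disperse it into single cells. Third, suspend them in medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Together, Matrigel and forskolin help limit cell death after replating.

Fourth, plate the unsorted mixture at 200,000 cells/cm². Each well needs 200,000 × 0.5 = 100,000 cells. Finally, maintain the arrays until at least day 55 of differentiation.

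**3. How can the core tell that the preparation works?**

Co-stain a parallel well for CGRP and a neuronal marker. The large majority of neurons should be positive, although the well will contain other cells too. Roughly half the neurons should respond to 10 µM capsaicin.

Next, apply inflammatory soup for 24 hours, measure CGRP by ELISA and divide by the vehicle value, looking for a ratio of about three to five. Hold forskolin constant because it promotes release. Use 80 mM KCl for four hours as the positive control, and confirm suppression by 10 µM sumatriptan given one hour before and throughout stimulation.

Support for the procedure is still slim, and arrays are an extension of it. Try densities on either side of the target and compare overgrowth, recording quality and evoked release.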